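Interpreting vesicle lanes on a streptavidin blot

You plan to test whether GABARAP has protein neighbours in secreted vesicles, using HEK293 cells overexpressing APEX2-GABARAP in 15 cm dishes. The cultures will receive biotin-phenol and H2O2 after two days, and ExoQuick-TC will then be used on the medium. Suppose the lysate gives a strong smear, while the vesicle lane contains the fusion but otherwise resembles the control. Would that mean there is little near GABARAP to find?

No. Reagents added to conditioned medium biotinylate these cells but leave their vesicles without detectable label, so that lane says nothing about GABARAP's neighbours. Neither the lysate smear nor the presence of the fusion shows that vesicles were labelled. Labelling after pelleting produces a visible signal.

Start with untreated medium from new dishes. Clear it at 300 × g for 10 min and 2,000 × g for 20 min, concentrate tenfold, and precipitate. Apart from the cells, expose the undisturbed pellet to biotin-phenol and H2O2, quench, and blot it against an equally loaded no-peroxide pellet.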